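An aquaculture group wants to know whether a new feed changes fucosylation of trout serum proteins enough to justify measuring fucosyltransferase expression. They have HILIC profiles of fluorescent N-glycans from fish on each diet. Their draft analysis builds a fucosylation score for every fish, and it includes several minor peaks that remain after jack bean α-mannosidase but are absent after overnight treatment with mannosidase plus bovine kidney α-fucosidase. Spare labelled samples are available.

**1. The natural first move is to sum those peaks and compare diets. How could that mislead?**

The score may include glycans without fucose. Trace β-N-acetylglucosaminidase in the kidney enzyme, reaching about 0.2%, can apparently remove terminal GlcNAc overnight and leave the glycan open to mannosidase. A dietary change in hybrid glycans could then look like altered fucosylation and send the group after the wrong genes.

**2. What qualifies a peak for the score?**

Compare undigested material with aliquots given glucosaminidase, mannosidase or fucosidase singly. Glucosaminidase sensitivity plus some mannosidase resistance signals terminal GlcNAc. Because fucose may coexist with it, admit the peak only when mass spectrometry shows fucose's 146.06 Da increment, as distinct from GlcNAc's 203.08 Da. Sum the confirmed peaks as a percentage of each undigested profile, and then compare diets.

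**3. Can they keep using this fucosidase?**

That depends on the lot, as interference is suspected and levels vary. They should consult its certificate and challenge a GlcNAc-terminated, fucose-free standard with matched amounts and timing. If GlcNAc is released, they should substitute recombinant enzyme.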